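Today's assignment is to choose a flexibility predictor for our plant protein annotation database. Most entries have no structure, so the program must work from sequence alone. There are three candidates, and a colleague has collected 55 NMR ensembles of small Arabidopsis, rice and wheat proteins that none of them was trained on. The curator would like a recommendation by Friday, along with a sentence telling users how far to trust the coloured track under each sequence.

I should recommend a candidate only if it significantly outperforms a track that ranks predicted coil above strand and strand above helix. Simply taking the best correlation with the ensembles would be tempting. But loops tend to be the variable parts of a fold, so a program can correlate respectably while telling our users nothing that a secondary structure track would not.

Here is my order of work.

1. I fit each ensemble in overlapping ten-residue windows, moving one residue at a time. A residue's reference value is its mean RMSD across the windows covering it, so swinging domains do not dominate.

2. I turn PSIPRED calls into 3 for coil, 2 for strand and 1 for helix. These come from sequence, just as the candidates' scores do.

3. I score the candidates, this simple track, a disorder predictor and DynaMine's 1−S² against each protein's reference. The score is Spearman's ρ, calculated as Pearson's correlation on ranks with ties averaged.

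4. I subtract the simple track's ρ from each candidate's, protein by protein, and apply a Wilcoxon signed-rank test. This decides the recommendation. The curator gets the median correlations, median differences and p-values, corrected for trying three candidates. Adjusting for disorder would be no substitute, because ordered loops would still earn credit.

5. I put one model of each protein through CABSflex to see what knowing the structure buys. Around 0.7 is excellent and 0.6 very good, so I tabulate how often each program gets there.

6. I look for disulfides and bound cofactors wherever ρ is strongly negative. If candidates succeed on different proteins, I cross-validate a blend.

The user note should say that the track ranks local ensemble spread, which partly reflects restraint coverage, and gives neither sizes nor rates of motion. Long or mostly disordered entries would need their own check.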